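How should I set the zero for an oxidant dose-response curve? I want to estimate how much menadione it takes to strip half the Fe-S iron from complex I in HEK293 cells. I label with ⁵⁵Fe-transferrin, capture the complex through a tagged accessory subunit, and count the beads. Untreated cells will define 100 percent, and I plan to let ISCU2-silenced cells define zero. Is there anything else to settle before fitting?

Get your zero by silencing the subunits that ligate the clusters, covering all of them. This can remove the signal without disturbing cellular iron. Confirm that lysate ⁵⁵Fe per milligram is comparable, including across doses, and that bead counts per input protein approach those of an unrelated tagged mitochondrial protein. Blot for bait and partners, since disassembly also lowers counts.

ISCU2 silencing overloads mitochondria with iron that can contaminate beads, so your "zero" could exceed your 100 percent. Experience varies between labs, so measure lysate and control-bead iron under that knockdown before trusting it.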